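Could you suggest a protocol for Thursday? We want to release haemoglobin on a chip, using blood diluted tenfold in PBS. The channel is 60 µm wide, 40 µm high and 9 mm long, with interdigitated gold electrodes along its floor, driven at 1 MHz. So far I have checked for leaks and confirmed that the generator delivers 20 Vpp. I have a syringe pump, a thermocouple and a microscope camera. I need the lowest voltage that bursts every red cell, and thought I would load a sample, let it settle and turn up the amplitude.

Keep the pump running throughout. In PBS at 1 MHz, negative dielectrophoresis pushes resting cells onto the electrode centres, where the field is weak. They can survive there at voltages that destroy cells carried across successive edges, so your ramp could read too high or end in thermal lysis.

1. Start at 13 µL/hr. Mean speed is flow rate/(width × height), here 1.5 mm/s, giving a six-second transit.
2. Pump for at least 10 seconds unpowered, until intact cells exit steadily.
3. Apply 20 Vpp, film both ends and wait several transits.
4. Call lysis complete when moving cells enter but none leave. Ignore those already stuck to walls, and check that none are collecting over the electrodes.
5. Switch off, confirm that cells return and let the chip cool.
6. Descend in 1 V steps until survivors appear. Count effluent cells to verify the last successful setting.
7. Repeat at other speeds, since faster flow needs more voltage. Report each threshold with its speed and geometry.

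Keep your thermocouple at the outlet and discard runs approaching 50 °C, which can happen within a minute.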